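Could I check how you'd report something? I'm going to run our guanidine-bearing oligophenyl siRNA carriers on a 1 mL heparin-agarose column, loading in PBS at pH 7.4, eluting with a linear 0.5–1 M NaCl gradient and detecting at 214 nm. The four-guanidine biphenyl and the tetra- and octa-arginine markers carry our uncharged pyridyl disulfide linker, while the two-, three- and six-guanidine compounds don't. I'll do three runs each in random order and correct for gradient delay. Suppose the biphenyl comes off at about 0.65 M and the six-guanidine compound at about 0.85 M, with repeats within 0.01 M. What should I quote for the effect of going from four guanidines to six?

Let's start with what we physically measure. Absorbance at 214 nm tells us when the compound leaves the column, and the corrected peak position tells us how much salt displaced it from heparin's sulfates and carboxylates. The linker adds absorbance, but that changes peak height without moving the peak. The salt gradient can make the baseline drift, but it won't produce distinct peaks that follow each compound. Both values also sit comfortably inside our gradient.

What else could create or hide the gap? We are comparing a compound that has the pyridyl disulfide with one that doesn't. If the two extra guanidines did nothing, we would expect both to elute at about the same salt concentration, unless the linker weakened binding by a full 0.2 M. That is a lot to ask of a small neutral group. Its pyridine is essentially unprotonated at pH 7.4, and heparin-agarose is a hydrophilic, highly charged surface offering little hydrophobic binding. We might allow, as a rough estimate, a few hundredths of a molar. Any extra stickiness would delay the biphenyl and make our gap a slight underestimate.

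We should also remember that the six-guanidine compound presumably has a longer scaffold. Extra rings should contribute little binding themselves on this resin, but they do position the charges, so our number describes these two carriers and isn't a universal increment per guanidine.

So we quote an increase of about 0.20 M NaCl in elution concentration, from 0.65 to 0.85 M, with three runs each agreeing within 0.01 M. We can describe that as stronger heparin binding on going from four guanidines to six, noting in the legend which compound carries the linker and applying no correction for it. We keep the result in salt units, since it isn't a fold change in affinity.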